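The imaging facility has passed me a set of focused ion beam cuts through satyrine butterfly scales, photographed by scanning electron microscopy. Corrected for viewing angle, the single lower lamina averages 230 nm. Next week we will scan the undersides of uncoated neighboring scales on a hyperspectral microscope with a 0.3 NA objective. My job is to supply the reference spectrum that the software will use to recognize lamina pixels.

The reference needs its features in the right places, or the software may reject good pixels. An ideal film supplies the shape. Its maxima obey λ = 2nd·cosθ/(m + ½), with θ the internal angle, so n = 1.56, d = 230 nm and m = 1 give about 474 nm through this objective.

Real laminae, though, tend to reflect as if they were 20–25 nm thicker than their sections, which moves peaks and troughs 40–80 nm toward the red. I will average the ideal curve over our thicknesses and illumination angles, then shift it to peak provisionally at 515–555 nm. Residual tilt is too small to account for such a difference, and deducting deposited metal enlarges it.

That range comes mainly from one setup, and experience elsewhere is mixed, so our instruments need their own number. I will request spectra and cuts from the same thin, medium and thick scales, fit a single thickness offset, and reserve some scales to verify it. Erratic offsets or a mismatched shape would send me back to the preparation.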